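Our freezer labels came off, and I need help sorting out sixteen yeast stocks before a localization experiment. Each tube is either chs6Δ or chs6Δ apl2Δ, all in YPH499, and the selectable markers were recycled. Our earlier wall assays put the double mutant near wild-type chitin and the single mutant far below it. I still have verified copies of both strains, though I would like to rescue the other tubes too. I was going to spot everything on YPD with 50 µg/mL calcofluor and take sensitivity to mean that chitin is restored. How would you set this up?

Your plan is sound, and ordinary YPD at that dose is the right plate.

I would advise differently if any tube might hold a weak suppressor. A modest chitin increase can look fully resistant on YPD at 50 µg/mL, and going to 100 µg/mL can inhibit trafficking mutants whose chitin never rose. For those strains, one switches to synthetic complete medium at pH 7.0 with about 50 µg/mL. But you have only two possible genotypes, and you have already measured a wide gap in chitin between them. Loss of AP-1 through apl2Δ is a strong suppressor, so there is no intermediate class for the plate to miss.

1. Streak all sixteen stocks and both verified strains on YPD. Take two or three colonies from each unknown, in case a tube is mixed.
2. Make one batch of YPD agar and divide it. Add Fluorescent Brightener 28 to 50 µg/mL to one half after it cools to pouring temperature, and leave the other half plain. Protect the dye plates from light.
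3. Grow the isolates overnight, bring them to an OD600 of about 0.5, and prepare four successive tenfold dilutions.
4. Spot equal volumes on both media, putting the two verified strains on each plate.
5. Keep the plates at 30°C and photograph them on the second and third days.
6. Assign isolates that grow well on both media to chs6Δ. Assign those that grow on plain YPD but are inhibited like your verified double mutant to chs6Δ apl2Δ.

If an isolate matches neither reference, restreak it and repeat, since a mixed culture or an uneven inoculum is the likeliest reason. A PCR across APL2 is a quick final identity check for the stocks you will use. Refreeze from cultures that have never seen the dye. There is no reason to repeat the chitin measurements.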